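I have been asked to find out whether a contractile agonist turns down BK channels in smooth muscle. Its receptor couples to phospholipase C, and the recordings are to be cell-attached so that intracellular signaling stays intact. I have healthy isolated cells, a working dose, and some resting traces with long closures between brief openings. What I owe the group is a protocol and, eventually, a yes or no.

I will first hold calcium high, using 1 µM ionomycin in a bath with 1.8 mM calcium. Once activity steadies, I will add agonist, keep ionomycin flowing, and measure the fractional drop from that plateau against vehicle controls. Agonist alone would raise calcium and stimulate these nearly silent channels, concealing inhibition. Raising calcium beforehand gives me openings to lose and should leave no further rise, which I will check by imaging. Stripping calcium away is tempting, but the inhibitory pathway may need it.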